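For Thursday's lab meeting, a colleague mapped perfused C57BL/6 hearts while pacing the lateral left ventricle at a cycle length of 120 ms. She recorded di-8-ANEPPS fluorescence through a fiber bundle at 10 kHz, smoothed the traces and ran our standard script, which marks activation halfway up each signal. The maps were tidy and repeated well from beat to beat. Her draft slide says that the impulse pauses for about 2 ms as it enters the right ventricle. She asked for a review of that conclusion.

Optical signals like these arise from a volume of tissue, including muscle below the surface. The mouse right ventricular wall is thin enough that this volume probably includes septum. When the layers activate at different times, the trace can jump and then creep to its peak. The creep raises the total amplitude and moves the halfway mark about 2 ms later. Her entire pause could arise this way, and it would repeat just as neatly as a real one.

She should return to minimally filtered traces, where her dye and sampling rate can resolve both phases. She should sort them into uniform rises, rises with a slow foot, and fast rises followed by a slow phase, then plot those labels on the heart. If the last group covers the late region, artifact is the first suspect.

Next she should time every channel at its peak Savitzky–Golay derivative, choosing the shortest window that keeps the peak stable and verifying that it sits on the first rapid rise. Mapping halfway time minus derivative time will show where the criterion matters. Regional delays and velocities then need recalculating. The derivative removes only about half the error, so a surviving millisecond does not rescue the claim.

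To demonstrate a true pause, she needs unipolar electrograms timed at their steepest downstroke. Subtracting each electrode time from the mean of the neighboring optical times gives the optical error. She should group those errors by region and shape, as pooling the whole heart would mask a local bias. Uniform rises should come out near zero.

That comparison also tests the rough sizes quoted here, which have slender support and should never be subtracted as corrections. The septal explanation is likewise unproven. For now, the slide should show both timings and omit the pause if those upstrokes have two phases.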